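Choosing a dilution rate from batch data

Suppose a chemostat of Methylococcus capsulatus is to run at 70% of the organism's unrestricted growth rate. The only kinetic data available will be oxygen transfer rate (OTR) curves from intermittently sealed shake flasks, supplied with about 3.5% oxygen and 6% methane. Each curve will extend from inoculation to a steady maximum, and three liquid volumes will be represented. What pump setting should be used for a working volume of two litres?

The flow is F = 0.7µV, so any error in the growth rate µ passes straight to the pump. These cultures leave exponential growth roughly six to nine hours before OTR flattens, and fitting the entire climb sets the flow too low. Obtain µ as the slope of only the first linear portion of ln(OTR) versus time. Attribute the plateau to oxygen transfer if larger volumes level off lower, near their calculated transfer capacities, while methane transfer has room to spare. With µ in reciprocal hours, set the pump to 1.4µ litres per hour.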